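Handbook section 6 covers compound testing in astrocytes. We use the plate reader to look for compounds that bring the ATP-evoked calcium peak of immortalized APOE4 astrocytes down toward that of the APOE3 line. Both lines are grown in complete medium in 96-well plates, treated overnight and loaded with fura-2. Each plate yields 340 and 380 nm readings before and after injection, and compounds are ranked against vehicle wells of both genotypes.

1. Read the plate in phenol-red-free, HEPES-buffered DMEM containing 10% FBS. Standard assay saline lifts the APOE3 reference to the APOE4 level within five minutes, closing the two- to threefold window needed for ranking. B27 and lipoprotein-deficient serum also close it.
2. Use this medium for two or three washes after loading and a 20-30 minute rest. The dye de-esterifies while cells recover from any serum-free loading.
3. Prepare compounds and ATP in the same medium and serum lot, so that additions never dilute the serum. Take a baseline at 37°C and pH 7.4, then inject ATP to 100 µM.
4. Subtract background at each wavelength, since medium fluoresces. Score the peak rise in F340/F380 above rest across at least three passages.
5. Give separate vehicle wells five minutes without serum, and return some to serum for five minutes. Only APOE3 peaks should rise and then recover. Keep these wells out of the reference average.
6. Repeat that check with a second lot before screening, because this behavior is established in only one pair of lines.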